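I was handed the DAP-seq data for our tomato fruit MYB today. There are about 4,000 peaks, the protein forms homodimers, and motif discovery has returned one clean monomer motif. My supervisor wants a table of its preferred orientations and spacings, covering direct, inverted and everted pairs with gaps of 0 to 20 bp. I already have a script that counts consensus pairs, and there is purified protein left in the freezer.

I should learn full-length motifs for the tight arrangements before marking any of them absent. At gaps of about 0–1 bp, one half can prefer entirely different bases, so my script could miss even the commonest dimeric site. Allowing one mismatch probably won't rescue it. I'll run high-throughput SELEX with full-length protein and long random inserts, then build matrices without forcing either half to match the monomer. If an altered motif is enriched over shuffled peaks, I'll change that half's informative bases and rescan. Hits should fall severalfold. Otherwise, the normal half may explain the enrichment.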